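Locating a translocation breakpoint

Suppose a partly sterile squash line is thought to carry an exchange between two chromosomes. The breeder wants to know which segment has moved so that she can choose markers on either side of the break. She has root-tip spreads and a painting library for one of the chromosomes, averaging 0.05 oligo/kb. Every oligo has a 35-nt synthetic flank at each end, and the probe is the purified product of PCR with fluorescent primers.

The edge of a paint marks a breakpoint only if oligo-poor stretches are visible. At this density, primer dyes alone may leave a translocated segment undetected, so the flanks should recruit labelled secondary oligos.

It is natural to supply one secondary per flank. A PCR product, however, has two strands, both of which hybridize, and together they present four binding sites. With dual-labelled secondaries,

maximum dyes per strand = 1 + 2 × (flanks occupied).

Two secondaries allow three dyes on average, whereas four allow five. Annealing among the secondaries does not erase this advantage.

Shorten each flank by the 2 nt adjoining the genomic sequence. Obtain these two 33-mers and their reverse complements with the primers' fluorophore on both ends, and pool them at 10 µM. Denature about 1 µL each of pool and probe together in 18–20 µL of standard hybridization mixture. Incubate overnight at 37°C on denatured spreads, then wash.

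The real gain is not well established across species. Before mapping, compare zero, two and four secondaries on normal chromosomes at one exposure, watching the sparsest arm. Repeats lacking oligos stay dark and must not be read as breaks.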